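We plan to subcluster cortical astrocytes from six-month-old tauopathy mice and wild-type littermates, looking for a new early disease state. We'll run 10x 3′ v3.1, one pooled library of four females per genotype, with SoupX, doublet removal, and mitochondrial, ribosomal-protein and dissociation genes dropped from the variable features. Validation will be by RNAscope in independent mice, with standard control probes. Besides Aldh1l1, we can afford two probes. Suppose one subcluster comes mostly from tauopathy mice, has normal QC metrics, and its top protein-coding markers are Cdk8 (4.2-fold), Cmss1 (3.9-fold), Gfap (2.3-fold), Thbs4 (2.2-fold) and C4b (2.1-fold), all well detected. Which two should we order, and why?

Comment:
Going by fold change, we would order Cdk8 and Cmss1, and their unfamiliarity in astrocytes would make the state look new. But RNAscope detects the transcript its probe was designed against, whereas our counts include whatever aligns within the gene, usually including introns. Both mouse loci contain ribosomal RNA-like sequence that can collect rRNA reads. Seeing these two rise together, by similar amounts, suggests differing rRNA carryover, and probes against their mature messages could well show nothing.

Would our cleanup have prevented that? Dropping ribosomal-protein genes does nothing about rRNA assigned to other names, and normal QC metrics do not exclude it. SoupX subtracts estimated ambient RNA, leaving any excess captured from the cells themselves. With one library per genotype, a preparation difference would look exactly like disease enrichment, however many mice we pooled. It could even be what draws the subcluster's boundary.

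The other three are more believable as messages, though anatomy could explain them. Thbs4 and Gfap are high in astrocytes near the corpus callosum and ventricle, so a slightly deeper dissection could enrich both. Sections from independent mice will settle that naturally, because we will see where positive cells lie. Their roughly twofold changes are modest, but well-detected transcripts should be measurable by counting puncta in Aldh1l1-positive cells, which also separates astrocytic C4b from oligodendrocyte signal.

That leaves the question of which pair teaches us most. Gfap is likely to validate, but it would mainly confirm familiar reactivity. C4b already gives us a link to known disease-associated astrocytes, while Thbs4 in cortical grey matter would be the more distinctive finding.

We will order Thbs4 and C4b. Before paying, we will recluster without Cdk8, Cmss1 and their usual rRNA-linked companions, such as Gm42418 and Lars2, to confirm that cells expressing our pair still group together. We are fairly confident that the top two markers are technical, while the existence of a new state remains an open question for the tissue.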